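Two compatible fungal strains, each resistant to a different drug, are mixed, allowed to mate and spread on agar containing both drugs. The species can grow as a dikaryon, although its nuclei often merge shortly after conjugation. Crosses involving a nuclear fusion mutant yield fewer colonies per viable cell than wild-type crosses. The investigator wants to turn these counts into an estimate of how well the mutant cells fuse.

The nuclei here often merge early, so blocking that step may stall growth even though a dikaryon holds both markers. Each colony needs a pair to form, fuse and grow:

Colony frequency = pairing × fusion × outgrowth.

Dividing mutant by wild type, with equal pairing, gives R = F × relative outgrowth. Counts alone therefore cannot yield F.

Label one parent fluorescently, score about 100 joined pairs per cross for shared signal, and divide the mutant fraction by the wild-type fraction. That is F. Low R with F near one suggests loss after fusion, and R/F roughly estimates relative outgrowth.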